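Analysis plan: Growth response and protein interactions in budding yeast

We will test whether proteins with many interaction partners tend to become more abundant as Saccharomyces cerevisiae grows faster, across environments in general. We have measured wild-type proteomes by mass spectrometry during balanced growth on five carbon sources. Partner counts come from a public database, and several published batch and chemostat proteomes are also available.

Slopes from our experiment alone could have the wrong sign and conceal or invert the trend. We will therefore regress ln(copy fraction) on growth rate separately in every wild-type, steady-state dataset spanning at least twofold in rate. Each protein's slopes k and standard errors SE will be combined as Σ(k/SE²)/Σ(1/SE²), checking that no small dataset dominates, and correlated with partner count. We will repeat this on about 100 random condition subsets at each of several sizes. A correlation still strengthening at full size will be reported as a probable underestimate.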